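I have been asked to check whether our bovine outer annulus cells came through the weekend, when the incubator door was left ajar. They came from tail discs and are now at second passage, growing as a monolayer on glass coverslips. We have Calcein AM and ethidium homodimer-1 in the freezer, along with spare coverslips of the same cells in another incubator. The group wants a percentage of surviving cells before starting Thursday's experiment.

Outer annulus makes me pause. Even in small tissue pieces, calcein can miss living cells while ethidium labels dead ones, probably because dense matrix obstructs Calcein AM. Healthy tissue then reads a few percent viable, against roughly 90% after Collagenase P (1 mg/mL, 1 hour, 37°C), and only a live control exposes the error.

My cells are a monolayer, though, so the dye reaches them directly and digestion is unnecessary. I will stain as usual, set exposure using healthy and killed spare coverslips, and report 100 × green/(green + red).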